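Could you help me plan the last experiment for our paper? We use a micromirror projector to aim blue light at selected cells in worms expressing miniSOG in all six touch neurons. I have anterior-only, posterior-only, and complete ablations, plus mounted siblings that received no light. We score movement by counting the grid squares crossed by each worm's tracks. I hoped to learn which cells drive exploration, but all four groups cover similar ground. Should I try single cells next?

First test the strain itself. All four groups express miniSOG, which can impair crawling without light, so they may share a defect. Evidence across labs is inconsistent, so check yours directly.

Score unlit carriers beside identically mounted, background-matched noncarriers and mec-4 loss-of-function mutants. Use undisturbed hermaphrodites on food to bring out lethargy. Estimate carrier minus noncarrier coverage, with an interval accounting for plate and day.

If carriers cover less, find an independent or lower-expression line before mapping further. If only the mutants cover less, your flat result is informative.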